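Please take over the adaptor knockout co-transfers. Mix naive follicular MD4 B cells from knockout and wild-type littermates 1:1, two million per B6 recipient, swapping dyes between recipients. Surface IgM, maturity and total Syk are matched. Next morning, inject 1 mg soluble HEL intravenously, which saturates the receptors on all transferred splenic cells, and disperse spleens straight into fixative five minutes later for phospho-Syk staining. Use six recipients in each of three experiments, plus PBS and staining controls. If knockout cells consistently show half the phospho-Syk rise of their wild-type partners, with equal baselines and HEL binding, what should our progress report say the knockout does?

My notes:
Before drafting anything, I need to know whether half the staining increase would really mean less Syk phosphorylation. Unequal stimulation is the first candidate, since cells in different splenic compartments can meet antigen at different times. But both populations are naive follicular cells with the same transgenic receptor, HEL is small and spreads quickly, and binding is equal at saturation. With surface IgM and total Syk matched too, neither antigen access nor available substrate explains the gap.

Could the measurement distort the ratio? Dye spillover or toxicity would follow the label, and the swap separates that from genotype. Phosphorylation can change rapidly during harvest, but both populations go directly into fixative together and are stained in one tube. Equal baselines make the rises comparable, and fluorescence should track phospho-epitope abundance reasonably well. If the wild-type response has plateaued at this dose, that would tend to understate a defect rather than invent one.

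An effect of the knockout animal's environment also seems unlikely. The donors are littermates, maturity is matched, and the cells spend the night and meet antigen in the same host. That is too brief for adaptive rejection to matter. Eighteen internally paired recipients across three experiments should comfortably support a consistent twofold difference.

What remains is the scope of the sentence. One reading at five minutes cannot separate weaker initiation from delayed onset or faster dephosphorylation, and one saturating dose says nothing about activation thresholds. Those are questions about mechanism, though, and each possibility leaves the adaptor contributing to the response we measured. Stating the time and dose covers this without more mice.

I'll run the transfers as specified, and given that result I would be confident writing that the knockout causes a B-cell-intrinsic reduction in antigen-induced Syk phosphorylation in vivo, halving the rise measured five minutes after saturating soluble HEL. The adaptor is therefore needed for a full proximal receptor response under these conditions.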